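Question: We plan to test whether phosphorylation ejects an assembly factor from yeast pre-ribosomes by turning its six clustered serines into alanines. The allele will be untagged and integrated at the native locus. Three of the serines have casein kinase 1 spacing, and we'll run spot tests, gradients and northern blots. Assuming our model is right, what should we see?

Best answer: People usually warn about plasmid overexpression, but your integrated allele avoids that.

I'd question the idea that rewriting a whole segment must reveal whatever rewriting part of it would. A half-changed segment can interfere in ways that a fully changed one cannot. For instance, point mutations in a receptor's membrane helix can stop a ligase removing it from the surface, while swapping the entire helix for valines doesn't, for unknown reasons.

Your construct is the whole-segment swap, so all three assays could look normal even with a correct model, and you'd abandon it.

Mutating all six can wipe out a defect that mutating three exposes, probably because the factor then binds loosely enough to leave unphosphorylated. Make the triple mutant at the regularly spaced serines now, plus overlapping pairs and a triple glutamate, and run them beside yours. A real block should give more bound factor and stalled processing, which the glutamates should relieve if they mimic phosphate adequately.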